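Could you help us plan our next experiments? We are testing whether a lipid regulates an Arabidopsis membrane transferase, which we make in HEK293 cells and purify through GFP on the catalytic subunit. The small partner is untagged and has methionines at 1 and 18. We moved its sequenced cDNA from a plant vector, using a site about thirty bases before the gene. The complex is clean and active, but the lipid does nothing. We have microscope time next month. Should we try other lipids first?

The thirty bases that came along from the plant vector catch my eye, because your partner has an early second methionine and nothing in the purification selects for its beginning. Such leftovers may make a shortened chain the main product. It could form a clean, active complex that no lipid would regulate. The evidence is limited, but removal is cheap, so I would do this first.

1. Reclone using a forward primer made of a clamp, the cloning site, a Kozak element and the first codons. Keep the plant's second residue and leave that end untagged.
2. Make a reference construct starting at methionine 18, which will be about 1.9 kDa smaller. Sequence both from the promoter past the downstream junction.
3. Run the current, rebuilt and reference complexes in adjacent lanes of a Tricine gel. You want a single partner band above the reference. Send doublets or matching bands for mass spectrometry.
4. Measure specific activity and titrate the lipid against each complex and the transferase alone.

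Try other lipids or collect images only once you know the partner is full length.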